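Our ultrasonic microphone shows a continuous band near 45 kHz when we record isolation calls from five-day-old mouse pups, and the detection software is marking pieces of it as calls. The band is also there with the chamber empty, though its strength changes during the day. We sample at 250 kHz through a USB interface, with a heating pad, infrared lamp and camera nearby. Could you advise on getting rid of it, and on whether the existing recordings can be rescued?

This is almost certainly equipment noise, most likely from a switching power supply or dimmer, and the recordings are probably usable. Watch the live spectrogram with the chamber empty and unplug things one at a time, since standby can leave a supply running.

- Start with the lamp, heating pad and camera, whose changing loads could explain the daily variation. Move or replace the offending supply, or use a prewarmed gel pack, checking its temperature.
- Next, cover the microphone. If the band barely changes, suspect electrical pickup. Run a laptop on battery, bypass USB hubs and separate audio and power cables.
- If covering it weakens the band, look for airborne sources such as monitors, lights and ultrasonic occupancy sensors. Switch them off or use a closed, foam-lined box.

For existing files, work on copies and apply the narrowest notch filter that covers the band, checking for drift and a harmonic at 90 kHz. If it wanders, subtract a running median background from each frequency bin instead. Most calls at this age lie above 45 kHz, but some dip into it, so avoid simply cutting everything below 50 kHz.

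Process all groups identically and compare against hand scoring of about ten clips, including the noisiest. Counts should be recoverable, though minimum frequency and amplitude will be unreliable for calls overlapping the band.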